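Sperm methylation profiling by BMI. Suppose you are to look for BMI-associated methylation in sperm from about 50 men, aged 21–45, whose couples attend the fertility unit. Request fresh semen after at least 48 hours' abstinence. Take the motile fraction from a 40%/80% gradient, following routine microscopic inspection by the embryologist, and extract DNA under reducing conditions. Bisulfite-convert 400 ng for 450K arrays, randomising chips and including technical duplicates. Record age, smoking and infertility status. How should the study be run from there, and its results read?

My first concern is whose DNA I would be measuring. Leukocytes and epithelial cells differ from sperm by 80 percentage points or more at some CpGs, and each carries twice as much DNA. If heavier men shed more leukocytes, contamination could imitate a BMI effect. About 1% somatic cells would shift those sites by roughly 1.5 points, so I would need a BMI-linked difference of a few percent to create a convincing false signal. The gradient removes most such cells, and microscopy should reveal substantial carry-over, making that unlikely here. I can also check on the arrays themselves: maternally methylated imprinted regions should be nearly unmethylated in sperm, and the H19 control region highly methylated.

I also wonder about the clinic population, since BMI can travel with age, smoking and poor semen quality. Those are recorded, so I can adjust for them. Infertility might partly result from obesity, so I would compare models with and without it. The tighter limit is sensitivity: with 50 men, array-wide significance needs a correlation of roughly 0.65, which is a lot to expect from BMI.

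I would go ahead as designed. I would check conversion, detection rates, duplicate agreement and the imprinted regions, remove cross-reactive and SNP-affected probes, normalise, and account for chip and position. Then I would regress M-values on continuous BMI with the recorded covariates, counting each man once, controlling the false discovery rate and testing regions as well as single sites. I expect modest differences, with few or no individual CpGs surviving correction. A null result would argue against large effects while leaving small ones open. I would read any robust hits as BMI-associated methylation in motile sperm from clinic attendees, and confirm them by targeted bisulfite sequencing, ideally in new men, without inferring causation or transmission to children.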